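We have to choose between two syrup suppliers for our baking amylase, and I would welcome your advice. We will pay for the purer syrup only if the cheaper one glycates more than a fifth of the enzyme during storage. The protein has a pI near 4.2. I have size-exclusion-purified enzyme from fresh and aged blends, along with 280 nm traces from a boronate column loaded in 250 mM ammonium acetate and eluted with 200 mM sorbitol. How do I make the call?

Hold the order, because your loading salt may retain unmodified amylase and push an acceptable syrup over the limit. Reinject fresh and aged enzyme in magnesium-free ammonium acetate at pH 8.6, beginning at 100 mM. Settle on the concentration that minimizes fresh enzyme binding while injections still agree. Double the sorbitol to 400 mM, since incomplete elution biases results downward. Compare the bound share of total area with your threshold, quoting the fresh value beside it. Support for these conditions is narrow, so have both fractions examined by intact mass spectrometry before buying.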